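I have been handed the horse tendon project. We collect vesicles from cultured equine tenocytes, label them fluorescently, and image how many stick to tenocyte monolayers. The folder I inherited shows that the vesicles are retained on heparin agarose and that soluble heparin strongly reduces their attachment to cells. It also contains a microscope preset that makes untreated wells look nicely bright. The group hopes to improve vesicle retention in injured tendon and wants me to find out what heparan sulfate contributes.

The usual move would be to call heparan sulfate (HS) the receptor, digest it, and look for dimming with the saved preset. That assumes the signal can only fall. Heparin is more sulfated than HS and binds more partners, so it can block vesicles even where native HS obstructs them. When fibroblast vesicles bind fibroblasts, stripping either surface can raise attachment about 2- to 2.5-fold. Our preset could clip a gain like that.

My priority is therefore headroom. I will set gain on a digested pilot and verify linear detection from roughly 0.1 to 5 times control. Then I will work through the rest.

1. I will give cells heparinases I and III at 1.2 and 0.6 milliunits/mL for one hour at 37°C, alongside mock and chondroitinase ABC wells, adjusting doses until immunostaining confirms removal. A known HS-dependent ligand should lose most of its binding.
2. Separately, I will digest labeled vesicles overnight at room temperature at half those concentrations. Digested and mock batches both need size exclusion, an HS ELISA, checks for unchanged size and particle brightness, and matched counts.
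3. I will put about 5 × 10^10 vesicles/mL on chilled cells for one hour at 4°C, then wash, fix, and image.
4. Using one threshold per experiment, I will divide integrated fluorescence by nucleus count. Across independent paired experiments, I will calculate exp(mean(ln(treated/mock))) and t-test the log ratios against zero.

A fall would support attachment through HS, and a rise would support a barrier. After a rise, I would screen immobilized matrix proteins, including collagen I and fibronectin, then remove candidates from cells, remembering that broad proteases cannot single one out.

The fibroblast evidence is narrow and other labs' results are mixed, so I must establish the direction in tenocytes myself. Uptake will need its own assay.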